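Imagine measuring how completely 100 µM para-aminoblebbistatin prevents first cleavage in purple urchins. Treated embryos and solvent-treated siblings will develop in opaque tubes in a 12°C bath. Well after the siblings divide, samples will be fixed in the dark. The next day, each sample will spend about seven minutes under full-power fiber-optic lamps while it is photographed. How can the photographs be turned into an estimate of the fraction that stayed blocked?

Begin by identifying the moment at which each embryo's shape was set. Here that is fixation, which comes before any lamp is switched on.

Illumination matters when arrested embryos are alive. They start constricting under 5–7 minutes of intense white fiber-optic light and can go on to divide in the drug. Whether that comes from drug inactivation or warming is unresolved, but neither could make a fixed embryo cleave. These photographs therefore record what happened in the cold, dark tubes, and ordinary counting applies.

Confirm cleavage in the solvent sample. Then let N be the number of fertilized, treated embryos scored, and let E be the number with a pronounced furrow or completed division. Leave elongated, flattened or slightly constricted embryos out of E, since those shapes occur during arrest, as do two nuclei in one cell. The remaining N − E embryos were blocked, so the blocked fraction is (N − E)/N.

Photograph the samples as planned, and report that value as the fraction arrested at fixation.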